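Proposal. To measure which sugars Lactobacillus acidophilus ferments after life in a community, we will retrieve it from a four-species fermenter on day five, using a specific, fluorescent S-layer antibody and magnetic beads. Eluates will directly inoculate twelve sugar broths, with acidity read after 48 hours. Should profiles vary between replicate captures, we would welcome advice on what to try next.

Review. This design attributes a fraction's whole activity to its intended member, although anything lying on that member contributes too. Stray cells atop a cultured epithelium can similarly take up a reporter and be scored as part of the sheet. Here, adhering bacteria could multiply in the broths and erratically widen the target's apparent diet.

Other species can accompany L. acidophilus despite a specific antibody, probably bound by surface proteins. Before adding replicates, wash the labelled, bead-bound cells free of serum, incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C, and then run the column. This can shed neighbours while retaining fluorescence and capture. Verify purity by plating and sequencing, and test a pure culture with and without digestion in case it alters fermentation.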